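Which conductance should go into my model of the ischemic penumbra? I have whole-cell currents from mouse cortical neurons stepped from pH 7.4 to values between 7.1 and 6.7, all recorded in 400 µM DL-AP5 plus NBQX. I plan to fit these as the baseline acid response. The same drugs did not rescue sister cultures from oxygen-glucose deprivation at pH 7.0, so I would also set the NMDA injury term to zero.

Neither parameter is secure yet. Like glutamate, the L-AP5 in your racemate boosts the acid-sensing channel ASIC1a around pH 7.0, so your baseline is probably inflated. Record again in 50 µM D-AP5 and 10 µM NBQX, matching pH within 0.02 units. Even clean blockers can elevate glutamate during deprivation and increase ASIC-mediated death. Before deleting the injury term, measure glutamate and test D-AP5 against vehicle with and without ASIC1a inhibition (100 ng/mL psalmotoxin-1). Rescue only during inhibition argues for keeping it. Evidence here is limited, so compare both isomers yourself.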